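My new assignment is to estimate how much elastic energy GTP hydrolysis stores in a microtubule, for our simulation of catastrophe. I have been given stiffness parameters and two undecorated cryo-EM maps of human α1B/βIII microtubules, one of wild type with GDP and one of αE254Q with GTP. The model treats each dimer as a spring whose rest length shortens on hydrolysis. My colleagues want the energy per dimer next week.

My energy, ½kΔx², depends on the square of the length change. Pure Q shows about half the best mimic's expansion, so I could come out roughly fourfold low. Its curvature and excessive growth and nucleation also argue against using it.

I will request an undecorated map of about 20% αE254Q with 80% αE254N, adjusted to wild-type growth speed and checked independently for nucleation, stiffness and protofilament number. Meanwhile, I will set Δx to 1.7 Å instead of 0.8 Å, noting that it comes from a mimic and that the native value remains uncertain.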